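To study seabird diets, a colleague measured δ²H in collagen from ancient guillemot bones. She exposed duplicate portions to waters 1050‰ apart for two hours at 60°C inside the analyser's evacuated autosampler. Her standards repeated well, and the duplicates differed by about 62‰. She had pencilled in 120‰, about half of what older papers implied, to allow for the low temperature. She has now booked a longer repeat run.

She can cancel the repeat. Ignoring fractionation, her exchangeable fraction is 62/1050, or about 6%, and roughly 5–10% is ordinary for collagen equilibrated online this way. The older 17–25% derives largely from offline procedures, where re-adsorbed vapour may raise the apparent fraction, so even a discounted version sets the wrong target. With sound standards, she should correct each bone using its own measured fraction. Because not every laboratory finds the same value, she should also track a collagen control across future runs to confirm her local range.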